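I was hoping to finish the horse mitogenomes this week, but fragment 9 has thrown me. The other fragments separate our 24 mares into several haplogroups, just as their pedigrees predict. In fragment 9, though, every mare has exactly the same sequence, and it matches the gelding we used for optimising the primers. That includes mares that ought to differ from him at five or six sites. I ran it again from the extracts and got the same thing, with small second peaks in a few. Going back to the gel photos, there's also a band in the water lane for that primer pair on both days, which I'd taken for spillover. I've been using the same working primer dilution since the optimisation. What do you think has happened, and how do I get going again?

Fragment 9 is almost certainly contaminated with the gelding's PCR product, most likely in that working primer dilution. The water band is real amplification, and the small second peaks are probably the mares' own sequence showing through. Your extracts are probably fine, since the other fragments behave.

1. Set aside all the fragment 9 sequences, and discard the dilution and any water or reagent aliquots opened with it.
2. Clean the bench, racks and pipette exteriors with fresh 10% bleach, leave for ten minutes and rinse. Set up with filter tips and pipettes that never handle PCR products.
3. Make a new dilution from stock and run three water blanks. Order replacement primers today in case the stock is affected too.
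4. Once the blanks are clean, sequence two or three mares that should differ from the gelding, alongside an extraction blank or water taken through the same handling. If their own variants appear cleanly, run the rest.
5. If the band persists, or the mares still read as the gelding, use primers lying outside the old amplicon, which cannot amplify the carryover. Suitably placed primers from fragments 8 and 10 may do, with a longer extension.

Before finishing, check the water lanes for the other fragments, and freeze the new primers in single-use aliquots.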